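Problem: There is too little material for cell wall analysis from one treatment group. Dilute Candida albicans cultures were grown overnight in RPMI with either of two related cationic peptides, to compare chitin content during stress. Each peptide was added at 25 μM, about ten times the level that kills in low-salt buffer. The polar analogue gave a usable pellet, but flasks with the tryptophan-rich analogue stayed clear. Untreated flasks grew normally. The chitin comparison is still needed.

The clear flasks were probably overdosed. A tryptophan-rich peptide can tolerate salt and halt dilute cultures at its buffer killing concentration, while a polar relative may need thirtyfold more than its own. Titrate each separately in RPMI at your inoculum and duration, then use one quarter to one half of the concentration that cuts XTT signal by 90%. Without a pilot, try the tryptophan-rich analogue at 0.6 to 1.25 μM, below its buffer value. This is only an extrapolation, so confirm reduced but substantial growth and mostly intact membranes before comparing chitin.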